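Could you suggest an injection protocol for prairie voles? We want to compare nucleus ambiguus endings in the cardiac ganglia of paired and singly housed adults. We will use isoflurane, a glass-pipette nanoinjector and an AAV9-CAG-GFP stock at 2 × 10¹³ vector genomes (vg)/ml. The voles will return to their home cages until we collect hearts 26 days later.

I'd build the protocol around those 26 days. You are leaving something biologically active in a region that governs breathing and circulation, and the experiment far outlasts ordinary postoperative observation. Any ill effect with a long latency will then appear when people have stopped looking, but before there are data.

For your vector and target there is a specific warning from mice: AAV in the ventrolateral medulla can turn suddenly toxic two to three weeks after surgery. With the cause unknown, I can't say whether voles are more or less susceptible. Loading straight from the vial might cost you both groups, or leave you comparing only their hardiest members.

Begin with what is reported to spare mice while still labeling their cardiac ganglia. Dilute the stock tenfold in cold sterile PBS, to 2 × 10¹² vg/ml. Once you have vole coordinates, inject 50 nl at each of three sites roughly 300 µm apart along the right nucleus, waiting five minutes before each withdrawal. That totals 3 × 10⁸ vg.

Try this in a few voles for the entire 26 days. Fix humane endpoints beforehand, and check weight, breathing and activity every day, especially from the second week. Then immunostain heart sections for GFP and the ganglion marker PGP9.5. A suitable dose should give healthy animals and visible endings. If any decline late, reduce it before starting the housing comparison.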